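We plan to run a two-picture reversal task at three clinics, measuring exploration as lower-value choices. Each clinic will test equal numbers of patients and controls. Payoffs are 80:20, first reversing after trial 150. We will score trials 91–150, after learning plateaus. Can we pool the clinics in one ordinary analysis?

**Best answer:** Most people would worry about clinic effects masquerading as diagnosis, but your balanced recruitment prevents that.

The subtler question is whether another trait feeds the score, as deeper surface liquid possibly makes lung cells seem slower at transporting particles. In reversal tasks, habit does this when the old favourite becomes the lower-valued option. It can outlast value relearning by dozens of trials, making persistent people look exploratory even after fitted values cross.

That requires habit and value to disagree. Your window closes before the first reversal, so the practised picture is also the better one, and repeating it adds nothing to your count. Go ahead and pool. Model each person's lower-value choices out of 60 with a binomial mixed model, including diagnosis, clinic and a participant intercept.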